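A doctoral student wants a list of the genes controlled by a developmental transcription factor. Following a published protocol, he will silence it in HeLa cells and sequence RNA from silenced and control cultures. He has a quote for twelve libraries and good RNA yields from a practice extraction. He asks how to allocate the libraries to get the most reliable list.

Question 1. What must he establish before allocating libraries?

The factor must be expressed in HeLa, which a published protocol cannot guarantee. Otherwise, his list will mostly contain off-target changes and noise.

Question 2. How can he check cheaply?

He can take untreated HeLa samples from several unrelated RNA-seq studies and compute 1,000,000 × factor / protein-coding total. Readings consistently below one, despite good detection of modest genes like TBP, indicate probable absence.

Question 3. What should follow such readings?

He should choose an expressing line, confirming expression in his own stock before buying any libraries.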